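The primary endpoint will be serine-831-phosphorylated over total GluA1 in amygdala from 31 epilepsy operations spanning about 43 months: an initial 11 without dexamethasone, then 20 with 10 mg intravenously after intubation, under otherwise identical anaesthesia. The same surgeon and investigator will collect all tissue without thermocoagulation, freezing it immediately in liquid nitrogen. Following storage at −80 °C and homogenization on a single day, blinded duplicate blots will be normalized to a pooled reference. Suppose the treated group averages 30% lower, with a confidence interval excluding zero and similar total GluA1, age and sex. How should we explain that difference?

If I blamed dexamethasone and turned out to be wrong, where would the error have entered? Blinding, a pooled reference and same-day homogenization cannot see anything that happened before the tissue was thawed, and treatment here coincides with calendar time.

I first consider storage. The untreated samples are older, so gradual phosphate loss would lower their ratio and shrink the observed difference. Loss from intact tissue at −80 °C should be small anyway.

Drift in sampling is harder to exclude. Phosphorylation can change within minutes of interrupting the blood supply while total GluA1 stays constant. But to produce a 30% fall, later operations would need a substantial, consistent shift in ischaemic time or the subregion sampled. With the same surgeon and collector, identical anaesthesia, no thermocoagulation and immediate freezing, I see little reason to expect that. I would still plot the ratio against operation date, looking for a step at patient 12 rather than a slope within each group.

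My likeliest explanation is that dexamethasone acutely reduced the proportion of amygdala GluA1 phosphorylated at serine 831, without changing receptor abundance. I would report this as evidence from a sequential, nonrandomized comparison in anaesthetized epilepsy patients, leaving open whether kinase activity fell or phosphatase activity rose.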